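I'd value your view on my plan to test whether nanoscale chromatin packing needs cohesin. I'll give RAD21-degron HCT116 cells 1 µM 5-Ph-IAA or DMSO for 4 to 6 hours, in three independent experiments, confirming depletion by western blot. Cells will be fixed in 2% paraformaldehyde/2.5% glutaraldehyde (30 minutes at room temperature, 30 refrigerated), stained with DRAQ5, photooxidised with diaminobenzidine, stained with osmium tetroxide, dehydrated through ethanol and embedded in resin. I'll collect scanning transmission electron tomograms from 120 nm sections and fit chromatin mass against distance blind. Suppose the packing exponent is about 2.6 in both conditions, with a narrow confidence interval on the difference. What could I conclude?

Let's start with what differs between our two arms. Both share the degron background and the processing, so the main difference is a few hours without RAD21. Shared processing errors need not cancel, though: if preparation forced all chromatin into one texture, we would get a precise but false null.

Could fixation do that? It would have to erase a real difference almost completely, or shift one arm by just enough to match the other. Glutaraldehyde reaches a cell monolayer quickly and crosslinks lysine-rich histones largely where they sit, with no evident dependence on cohesin. Dehydration and embedding cause shrinkage, but roughly uniform shrinkage moves our log-log plot sideways without changing its slope. A proportional change in staining likewise moves it vertically. Local distortions could affect the absolute exponent or blunt a subtle effect, but are unlikely to hide a substantial reorganisation.

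Next we ask whether the cells we image have really lost cohesin, given that a western blot averages the population. This degron normally removes most RAD21 within about an hour, and cohesin-dependent loops disappear well within our four to six hours. With a near-empty blot, nonresponding cells would be too rare to dominate the tomograms.

Finally, we consider what the fit represents. If we centre it on recognisable dense domains, we compare only the domains present in each arm. Their number or size could change while their internal scaling stayed constant. That limits the breadth of our claim, but leaves the measured comparison intact.

We can therefore conclude that maintaining nanoscale chromatin mass scaling, with an exponent near 2.6 over the fitted range in these sections, does not require normal cohesin levels for four to six hours. The confidence interval bounds any change in that measured exponent. This is compatible with losing loops at larger scales, and leaves open whether cohesin helps establish new packing domains.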